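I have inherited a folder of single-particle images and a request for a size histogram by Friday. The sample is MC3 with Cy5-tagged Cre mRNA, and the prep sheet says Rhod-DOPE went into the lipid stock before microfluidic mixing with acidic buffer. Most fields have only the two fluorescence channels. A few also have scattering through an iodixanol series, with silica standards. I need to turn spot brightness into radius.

Everything hangs on which root I take. A phospholipid label suggests a shell and a square root. But this one is anionic, and it met MC3 when MC3 was cationic, so it could have been swept inside just as the mRNA was. I should start from volume scaling: r = r_ref × (I/I_ref)^(1/3), using a reference particle of known radius. A square root would stretch a true threefold size range to about fivefold.

The scattering fields can supply my reference and test the exponent. I'll normalize to the silica, fit radius and refractive index with Rayleigh–Gans–Debye, and drop bad fits and sizes where scattering levels off. Scattering and fluorescence both need correcting for any evanescent decay. With empty particles kept apart, log rhodamine against log radius should have a slope near 3, and Cy5/rhodamine should barely change with size.

I'll also request a labelled PEG-lipid batch, which ought to give a slope near 2. In the legend I'll describe the interior location as an inference, since brightness cannot establish the mechanism.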